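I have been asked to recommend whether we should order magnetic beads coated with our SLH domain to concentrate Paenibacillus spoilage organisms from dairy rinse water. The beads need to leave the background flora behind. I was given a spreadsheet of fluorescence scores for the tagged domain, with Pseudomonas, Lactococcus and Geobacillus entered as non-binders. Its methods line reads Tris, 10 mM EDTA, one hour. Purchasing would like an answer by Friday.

My recommendation depends on those three negatives, and none describes a cell as the beads would meet it. EDTA dislodges lipopolysaccharide and disturbs S-layers. If the domain recognizes something there, an organism could be dark on the slide and still crowd the beads in rinse water.

Can I at least clear Pseudomonas, which should lack the classical ligand? No, because an SLH domain can attach to an intact Gram-negative cell. Nor can I clear the Gram-positives, whose labeling can also be EDTA-sensitive. I am changing all three entries to unresolved.

I need the target and every background strain stained again, each culture divided between plain Tris and Tris with EDTA. I will count intact cells only and check new positives against free tag and a mutant confirmed inactive on the host. Anything specifically labeled in plain Tris becomes a possible bead contaminant, whatever happens with EDTA.

There is too little evidence to predict how likely that is. I will ask purchasing to wait for the pairs, then verify capture with a small bead batch.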